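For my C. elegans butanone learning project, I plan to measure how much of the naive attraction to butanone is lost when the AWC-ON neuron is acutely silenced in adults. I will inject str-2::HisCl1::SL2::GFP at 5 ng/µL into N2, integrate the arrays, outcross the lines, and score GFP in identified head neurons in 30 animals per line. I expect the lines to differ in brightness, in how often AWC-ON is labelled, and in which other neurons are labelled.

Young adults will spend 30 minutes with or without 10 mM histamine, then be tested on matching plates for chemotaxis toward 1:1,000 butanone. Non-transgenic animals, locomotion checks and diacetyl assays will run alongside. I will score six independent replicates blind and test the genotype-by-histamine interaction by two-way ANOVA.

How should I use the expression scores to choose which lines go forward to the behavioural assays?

The three scores bear differently on the number I want. Any animal whose AWC-ON lacks the channel should keep its attraction on histamine, so incomplete labelling would make me underestimate the loss. Brightness probably matters little once there is enough channel to silence the cell.

Expression elsewhere is more serious, because histamine will reach the whole animal and open HisCl1 wherever it is made. The str-2 promoter can be weakly active in ASI, and an integration site could add other cells. Silencing the second AWC, or interneurons such as AIY or AIB, could change chemotaxis and produce exactly the interaction I am testing for. Non-transgenic animals cover histamine's own effects, and the locomotion checks cover paralysis. Diacetyl is sensed mainly through AWA, however, so a normal response would not clear every other neuron.

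SL2 also gives me two separate proteins. GFP tells me where the transcript was made, but a cell could carry enough channel to matter with too little GFP to see. The dimmest line could therefore look cleanest simply because its extra cells fall below detection. Neurons that recur in the brighter lines tell me where to look harder.

An animal with neither AWC labelled is ambiguous too. The array may be silent, or the animal may have developed two AWC-OFF cells, which should reduce butanone attraction even without histamine. The untreated arm will expose a substantial defect of that kind. Two labelled AWCs could mean leaky expression or altered fate, and neither suits this experiment, whereas variation between left and right is normal.

Thirty animals can separate good lines from poor ones, but cannot reliably rank 28 against 30. I am fairly confident that broad thresholds, fixed before seeing behaviour, are the best use of these scores.

I will rank on specificity first, rejecting lines with recurring expression outside one AWC, and recheck the apparently clean ones at longer exposure, especially in ASI. From those, I will take forward two or three independent integrants with exactly one AWC labelled in at least 27 of 30 animals, using brightness only to break ties. If none qualifies, I will make more lines.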